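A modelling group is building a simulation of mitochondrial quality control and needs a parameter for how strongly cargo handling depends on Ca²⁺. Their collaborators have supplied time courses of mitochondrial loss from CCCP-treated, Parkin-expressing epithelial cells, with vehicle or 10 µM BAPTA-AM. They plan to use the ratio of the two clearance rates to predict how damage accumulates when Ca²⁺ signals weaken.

A mitochondrion disappears only after selective handling and then degradation by the shared autophagy pathway. As a rough model, write its clearance rate as k = S × A, with one factor for each stage. Dividing treated by control gives:

k/k₀ = (S/S₀) × (A/A₀).

The simulation needs S/S₀, which equals the measured ratio only when A/A₀ is near one. BAPTA-AM at 10 µM can lower A severely, so the proposed parameter could assign a general autophagy defect to cargo handling and distort every prediction.

A therefore needs its own measurement. Bafilomycin A1 preserves LC3-II that would have been degraded, giving:

Flux = normalized LC3-II with bafilomycin − normalized LC3-II without it.

Measure this using 200 nM bafilomycin for about 2 h, at 0, 2.5, 5 and 10 µM chelator, with and without CCCP. Collect new time courses under identical loading at a dose with control-like flux. That may be 5 µM, although this guidance rests on one cell line. If no inhibitory dose qualifies, leave the parameter undetermined, since the model is too crude to divide the defect away.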